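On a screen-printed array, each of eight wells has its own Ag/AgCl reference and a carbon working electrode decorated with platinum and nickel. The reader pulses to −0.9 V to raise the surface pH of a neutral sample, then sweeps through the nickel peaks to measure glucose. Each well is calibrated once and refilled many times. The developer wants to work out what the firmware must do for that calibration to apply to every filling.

Start with the source of the signal. Platinum makes hydroxide, which lets nickel form NiOOH, which oxidizes glucose. At a fixed concentration, the current therefore scales roughly with the number of available nickel sites.

The reaction yields gluconolactone, which hydrolyzes to gluconate. Suppose this anion blocks a fraction f of the free sites per sweep. After n sweeps, sensitivity is approximately (1 − f)^n of its original value, so the stored calibration increasingly underestimates glucose.

If oxidized nickel retains gluconate, release calls for a mildly reducing potential. That fits the electrode's behavior: about −0.2 V helps, whereas 0 to +0.2 V makes reuse worse. It does not follow that the −0.9 V pulse is enough. The decline persists despite it, perhaps because the bound product reacts further.

The firmware should thus pulse for 20 s, sweep, and hold −0.2 V for 60 s in the same unstirred liquid before requesting a refill.

The mechanism is unproven and the setting provisional. Assign wells to nearby holds or none, repeat the highest standard, and select the least drift in raw current.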